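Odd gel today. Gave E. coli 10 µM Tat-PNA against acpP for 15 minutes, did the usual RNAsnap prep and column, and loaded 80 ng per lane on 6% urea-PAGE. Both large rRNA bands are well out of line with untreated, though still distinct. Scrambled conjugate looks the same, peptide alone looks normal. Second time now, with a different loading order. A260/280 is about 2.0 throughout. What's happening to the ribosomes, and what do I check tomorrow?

Probably nothing is happening to the ribosomes. After Tat-PNA treatment, RNAsnap's hot formamide lysis can leave 23S and 16S shifted despite the column, while mild lysozyme lysis avoids this. That holds for Salmonella, so confirm it in your E. coli. The scrambled result argues against an acpP effect, and the new loading order rules out lane position.

The mechanism is uncertain. Tat alone may wash away, whereas Tat-PNA could hold on to rRNA through both charge and partial base pairing. That predicts bands running high. If yours run low, consider altered folding or discrete cleavage.

Tomorrow, split treated, scrambled and untreated cultures between RNAsnap and lysozyme lysis, using the same columns. For lysozyme, stabilise in RNAprotect Bacteria, pellet, and digest with 0.5 mg/mL in TE (pH 8.0) for 5 minutes at room temperature. Add 3.5 volumes of RLT, bring ethanol to 60% and load the column. If the bands now line up, it was the extraction, so switch all samples to lysozyme. Check each new conjugate too, since free peptide can miss this.

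If the shift persists, or you want to test binding:

1. Add conjugate to an untreated pellet just after the RNAsnap solution, then prep as usual. Try the full amount a culture receives and a tenth of it. A shift here needs no living cells.
2. Mix purified untreated RNA with 0.1, 1 and 10 µM conjugate for 15 minutes and load directly. A shift, or RNA stuck in the well, shows direct binding.
3. Heat treated RNA in at least 90% formamide with EDTA at 95 °C for 3 minutes, chill, and load promptly on a warm gel. Recovery points to binding or folding, although PNA can rebind.
4. Digest treated RNA with proteinase K in 0.5% SDS for 30 minutes at 37 °C, then extract with acid phenol and chloroform. This trims off Tat but leaves PNA intact, so even partial recovery implicates the conjugate.

If carryover persists with lysozyme, wash future pellets in cold medium, move them to fresh tubes before lysis, and adopt whichever cleanup worked. Do that before any RT-qPCR, since leftover PNA can block reverse transcription and mimic knockdown.

If the spikes do nothing and the shift survives lysozyme lysis and cleanup, size the RNA on formaldehyde agarose, as 16S and 23S resolve poorly on 6% acrylamide. A size difference there would justify a northern with mature and precursor probes to separate cleavage from defective processing.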